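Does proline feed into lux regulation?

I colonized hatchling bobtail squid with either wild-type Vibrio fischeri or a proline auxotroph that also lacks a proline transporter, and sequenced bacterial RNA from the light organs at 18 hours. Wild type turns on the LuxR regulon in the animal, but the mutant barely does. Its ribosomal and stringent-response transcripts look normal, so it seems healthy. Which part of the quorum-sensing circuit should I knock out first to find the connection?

Best answer: First check whether the mutant can induce anything there. Quiescent cells miss whatever wild type switches on, and those normal transcripts show relative abundance, which says little about ongoing synthesis.

Give both strains an unrelated inducible fluorescent reporter, verified in culture. Induce separate squid soon after colonization and at 18 hours, with vehicle controls. Compare the fractions of independently labeled bacteria that light up, and plate for viability. If living mutants respond early but not late, while wild type still responds, they have become quiescent. A preserved late response would justify your knockouts.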